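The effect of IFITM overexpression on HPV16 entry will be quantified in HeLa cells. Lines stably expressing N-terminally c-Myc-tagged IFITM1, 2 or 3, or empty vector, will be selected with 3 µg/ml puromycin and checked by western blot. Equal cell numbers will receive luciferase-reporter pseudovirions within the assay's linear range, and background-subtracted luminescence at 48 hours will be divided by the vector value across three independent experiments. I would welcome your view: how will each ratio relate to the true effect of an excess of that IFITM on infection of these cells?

What matters to me is whether the vector line differs from the IFITM lines in anything besides the extra protein. All have been through puromycin selection and receive the same inoculum at the same cell number. Particle quality, selection stress and assay efficiency should therefore cancel, and background subtraction within the linear range keeps the ratio proportional.

The tag does not cancel, so I wonder whether the proteins could be visible on a blot yet inactive, pushing every ratio towards one. The N-terminal region of IFITM2 and IFITM3 does carry an endocytic sorting motif, but adding a short epitope leaves that motif in place, and IFITMs with small N-terminal tags generally retain antiviral activity. Hiding real restriction would take a near-complete loss of function, which is unlikely. HeLa cells have some endogenous IFITM, but that is part of the baseline against which you are asking what an excess does. An IFITM-sensitive control, such as influenza haemagglutinin-pseudotyped reporter particles, would strengthen a null result, but I have no particular reason to expect it to fail.

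Growth after plating might not cancel either, and it matters because HPV16 needs mitosis to reach the nucleus. IFITM1 in particular can slow proliferation. As a rough estimate, a 10% lower growth rate over two doublings gives about 13% fewer cells, with a little further loss from fewer mitoses. That could colour a small difference, but mimicking severalfold restriction would take a growth defect obvious during routine passage.

I expect each ratio to be a fair estimate of the true effect of an excess of that IFITM on pseudovirus infection in these cells, without a substantial systematic bias. A ratio well below one indicates restriction, a ratio near one indicates little or no effect, and a ratio clearly above one indicates enhancement.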